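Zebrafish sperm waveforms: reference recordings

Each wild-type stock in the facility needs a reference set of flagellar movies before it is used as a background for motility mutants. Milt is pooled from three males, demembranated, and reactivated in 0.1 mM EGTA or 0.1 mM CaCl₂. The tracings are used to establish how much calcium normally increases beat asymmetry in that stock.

1. Include 50 µM ADP everywhere, because it makes frequencies more uniform.
2. Try 50, 100, 150 and 200 µM ATP in both solutions. The upper levels can abolish beating in calcium while EGTA controls still move, and this limit is poorly established across buffers.
3. Score the proportion beating apart from speed, because ATP lowers one while raising the other.
4. Record everything at the level where most cells beat steadily in calcium, since that condition fails first. Expect about 50 µM.
5. If only calcium slides stall, reduce ATP before blaming calcium alone.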